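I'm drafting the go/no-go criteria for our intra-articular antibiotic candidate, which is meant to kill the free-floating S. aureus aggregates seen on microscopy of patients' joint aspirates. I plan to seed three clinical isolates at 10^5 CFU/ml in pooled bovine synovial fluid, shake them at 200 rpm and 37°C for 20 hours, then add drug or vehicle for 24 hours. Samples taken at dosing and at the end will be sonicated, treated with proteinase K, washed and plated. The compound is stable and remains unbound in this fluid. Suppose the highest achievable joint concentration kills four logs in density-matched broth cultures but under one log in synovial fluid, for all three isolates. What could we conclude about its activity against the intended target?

A gap of three logs across three isolates would need a substantial cause. Drug loss and binding are excluded by what you know of the compound, and matching density deals with a simple inoculum effect.

Sonication and proteinase K could finish off injured cells, and washing could lose some, but those errors would tend to exaggerate killing. Washing also limits drug carryover. Incomplete dispersal could hide some killing, since a clump gives one colony however many survivors it holds, but your combined treatment makes that unlikely to explain the whole gap.

The fluid supplies proteins and hyaluronan that promote clumping, and it may also slow growth. Both could protect bacteria in a patient too, so neither automatically makes the result misleading.

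Then there is the shaking. Besides aerating the culture, it keeps bringing sticky cells and clusters together. Twenty hours of swirling at 200 rpm could gather much of the population into one or a few dense masses, possibly millimetres across, whereas your target is the aggregates seen under a microscope in aspirates. A large mass could have a starved, poorly penetrated interior that survives a drug capable of clearing small clusters, though results differ between labs on how quickly such clumps form and how much their size affects killing. All three isolates would share that artefact, while broth would probably stay dispersed. Because you break up every sample before counting, the plates would never tell you what sort of structure you had treated.

I would read the result as poor killing in this shaken synovial culture, with activity against patient aggregates still unresolved, and would not yet make it a no-go. Before fixing that criterion, inspect whole cultures at 20 hours and measure the undispersed aggregates against your aspirate images, letting failure count against the candidate only when most of the biomass lies in the patient size range. I am confident that the counts alone cannot settle this, and think oversized clumps are a serious risk, though only looking will establish whether they form.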